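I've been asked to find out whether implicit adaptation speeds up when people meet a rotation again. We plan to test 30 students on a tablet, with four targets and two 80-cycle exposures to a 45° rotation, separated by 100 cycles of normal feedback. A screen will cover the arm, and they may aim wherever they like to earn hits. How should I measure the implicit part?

Sight of the hand would be the usual concern, but the screen takes care of it. My difficulty is that two processes feed one reading, and I'm tempted to isolate one by turning the other off. Things turned off tend to keep some activity, which can be enough to reverse a conclusion. Yeast lacking the protein securin separate their chromosomes late, yet yeast made to degrade it can do so early, probably because the remnant still does one of its jobs.

Occasional "stop aiming" trials would be my version of degradation. Some strategy would probably persist, and there will be much more of it early in the second exposure, when students remember the trick. I could announce implicit savings even if adaptation had shrunk.

So I'll avoid trial-by-trial switching. Students will always try to hit the target, reporting their aim before every reach in both exposures, and I'll take hand angle minus reported aim. I'll fix the windows now, at cycles 3–7 and the last ten, and test in both directions. Each exposure will end with ten no-feedback cycles straight to the target, after matched pauses. Since washout feedback itself weakens later adaptation, I'll judge any drop against a separate group whose first exposure follows the same amount of normal-feedback practice.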